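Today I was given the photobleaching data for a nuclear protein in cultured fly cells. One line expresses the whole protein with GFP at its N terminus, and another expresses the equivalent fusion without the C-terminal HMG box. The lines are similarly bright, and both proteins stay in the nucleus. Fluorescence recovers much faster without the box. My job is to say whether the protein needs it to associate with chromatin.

What else could make that fusion so mobile? If the N-terminal region also touches DNA, GFP might get in its way. The whole protein would stay anchored by its box while the deletion drifted free. Similar brightness and localization would not reveal this, nor would showing that the full-length fusion works.

So I need both proteins with GFP at the C terminus too. I will bleach all four under identical settings, use freely diffusing nuclear GFP as a reference, and compare deletion with whole protein within each orientation. If retention returns when GFP moves, I cannot call the box required. Fractionating cells expressing untagged versions, with an antibody against a shared region, would help settle a disagreement.

I cannot vary DNA length in a nucleus. For direct binding, I will compare KD(deletion)/KD(whole) using untagged proteins on 20, 40 and 60 bp duplexes, because a short probe can conceal a contribution.

I do not know how often tags do this. Until I have checked, my claim covers only the N-terminal fusions, with interference still possible.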